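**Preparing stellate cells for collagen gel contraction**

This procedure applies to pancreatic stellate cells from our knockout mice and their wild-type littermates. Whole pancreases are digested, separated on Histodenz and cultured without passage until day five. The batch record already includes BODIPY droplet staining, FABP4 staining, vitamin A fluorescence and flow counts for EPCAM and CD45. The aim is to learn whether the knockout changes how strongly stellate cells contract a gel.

1. Treat purity as unknown, even with a perfect batch record. Mesothelium from the organ's covering passes those tests and may supply about one cell in three. That figure is poorly established, so assess both genotypes.

2. On the day of gel casting, co-stain spare cells for GPM6A and SCA1. Divide each count by total nuclei to obtain the mesothelial and fibroblast fractions, respectively. Timing matters because proportions can drift in culture.

3. Confirm by qPCR. Msln and Upk1b report mesothelium, whereas Dpt and Ly6a report fibroblasts.

4. Sort mixed batches for retinoid-positive, F4/80-negative, SCA1-positive cells. SCA1 is the marker that leaves mesothelium behind. Also exclude CD31 and CD45, since endothelium and some leukocytes carry SCA1.

5. Repeat both assays to verify the cleanup. Look for retained Dpt and much less Msln and Upk1b. At least 90% SCA1-positive fibroblasts and under 5% GPM6A-positive cells is a sensible but unvalidated target.

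6. Compare Acta2 in sorted and unsorted cultures, because sorting may activate cells and thereby alter contraction.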